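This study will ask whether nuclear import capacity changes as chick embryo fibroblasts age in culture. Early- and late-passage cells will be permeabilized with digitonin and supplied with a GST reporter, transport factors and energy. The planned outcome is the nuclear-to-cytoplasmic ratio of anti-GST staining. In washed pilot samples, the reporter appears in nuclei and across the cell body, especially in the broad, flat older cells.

Reporter that remains outside nuclei after washing suggests binding to cytoplasmic remnants, which could falsely depress the older cells' ratios. We will therefore add 0.01% Triton X-100 during transport to limit binding. Its benefit in chick cells is unestablished, so both ages will also receive 1% BSA or no blocker. After incubation, nuclei must exclude a reporter-sized dextran and an antibody to an intranuclear protein, applied without further permeabilization. Controls given 0.25% Triton must stain. Ratios will come from the lowest-background condition that passes at both ages.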